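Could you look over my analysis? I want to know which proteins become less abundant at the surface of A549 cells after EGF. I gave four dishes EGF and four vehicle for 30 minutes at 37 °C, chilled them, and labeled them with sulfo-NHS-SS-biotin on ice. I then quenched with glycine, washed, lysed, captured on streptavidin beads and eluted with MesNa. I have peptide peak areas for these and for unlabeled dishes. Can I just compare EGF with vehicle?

Yes, the ordinary comparison fits. This reagent causes trouble when cells are labeled first, warmed, and then stripped, because any outside biotin that survives is counted as internalized. How much survives varies among laboratories, so anyone using that design should check a never-warmed, stripped sample.

You labeled after treatment and used MesNa only to elute the beads. Surface biotin is your intended signal, and covering it with free streptavidin would erase the measurement. Proceed as follows.

1. Remove proteins that are not clearly enriched over the unlabeled dishes, since these may just stick to beads.
2. Confirm that abundant cytosolic proteins are scarce, as expected if membranes stayed intact.
3. Combine peptides into protein intensities, take log2 values, and normalize across runs.
4. Calculate the mean for EGF minus the mean for vehicle, test with dishes as replicates, and control the false discovery rate.

Report the decreases as loss from the surface. Endocytosis, shedding and reduced delivery could each produce one, so assigning a mechanism would take a further experiment.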